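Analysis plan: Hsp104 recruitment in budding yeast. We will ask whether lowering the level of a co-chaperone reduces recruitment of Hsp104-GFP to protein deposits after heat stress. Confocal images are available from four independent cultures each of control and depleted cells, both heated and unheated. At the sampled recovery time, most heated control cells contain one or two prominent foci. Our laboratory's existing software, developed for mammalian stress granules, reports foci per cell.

Outcomes. The main outcomes will be focus-to-cytoplasm intensity and total focus area per cell. A deposit that attracts less Hsp104 may remain a single detectable object, so focus number could respond clearly to heat while overlooking a partial recruitment defect. Number will be reported as a secondary outcome.

Measurement. We will verify on control images that segmentation keeps the largest deposits. Area will be summed over each cell's foci. Intensity will be the mean GFP signal in foci divided by the mean in that cell's other cytoplasm, excluding the vacuole. Cells lacking foci will contribute zero area and no ratio, and their proportion will be stated.

Comparison. Strains will be compared using one summary per culture and condition. Decreases in both outcomes will support reduced recruitment at this recovery time, even if number is constant. Smaller underlying deposits could give a similar appearance, so attributing the change to Hsp104 binding will require an independent deposit marker.

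Validation. Support for these readouts comes from limited work on tagged parkin. We will check them in yeast by testing whether milder heating gives intermediate values.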